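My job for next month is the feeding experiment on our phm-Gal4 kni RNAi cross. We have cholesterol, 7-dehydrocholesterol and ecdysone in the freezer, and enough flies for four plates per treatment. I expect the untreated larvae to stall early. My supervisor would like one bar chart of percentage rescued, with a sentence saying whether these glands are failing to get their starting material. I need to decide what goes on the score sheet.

Everything hangs on what I call rescued. A kni knockdown weakens the pathway broadly, so I should expect either sterol to carry most larvae to a small second instar. Probably the activity that survives RNAi makes enough hormone from the added substrate for a single molt. If I plotted animals that molted at all, I would get a tall cholesterol bar and might wrongly blame supply. Even vehicle may yield some second instars.

The sheet therefore needs columns for each instar and for body size, filled in on day 5. The chart will show third-instar fractions for every plate, with ecdysone as the benchmark, since it gets these larvae that far efficiently. I can try (sterol − vehicle)/(ecdysone − vehicle) as a summary, though it has no validated pass mark.

I will add npc1a knockdowns to check the cholesterol paste, and keep the cholesterol plates going afterward. My sentence will suggest a supply problem only if those larvae develop normally. Extra little second instars go down as partial compensation.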